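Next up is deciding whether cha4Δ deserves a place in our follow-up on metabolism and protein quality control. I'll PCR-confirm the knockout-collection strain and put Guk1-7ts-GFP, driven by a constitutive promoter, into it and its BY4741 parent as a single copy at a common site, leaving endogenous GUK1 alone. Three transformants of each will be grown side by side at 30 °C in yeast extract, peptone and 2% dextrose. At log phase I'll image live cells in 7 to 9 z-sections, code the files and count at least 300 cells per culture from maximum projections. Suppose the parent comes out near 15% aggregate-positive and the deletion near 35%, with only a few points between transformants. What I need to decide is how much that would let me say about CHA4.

Going from 15% to 35% means about 45 versus 105 positive cells per 300, against counting noise of roughly two to three percentage points, so the question is what causes the gap.

The deletion could simply make more reporter. Aggregation can depend steeply on concentration, so a rise of perhaps 50% to twofold might suffice. However, you have fixed copy number, site and promoter, and Cha4 is a specialised activator of serine and threonine catabolism with no obvious reason to raise that promoter's output. Slower dilution is also a weak candidate: stretching a 90-minute doubling to 100 minutes adds only about 11% at constant synthesis, and less for a protein that is actively degraded. I would check total reporter by blot, remembering that an excess could itself reflect poorer clearance.

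The other risk is a second mutation in the collection strain, which all three transformants would inherit and PCR would miss. Such mutations are fairly common, but one that happens to double aggregation is less likely than an effect of the deletion. Restoring CHA4 would settle it.

I would give cha4Δ its place in the follow-up. You could say that the deletion strain has about 2.3 times as many cells with visible reporter aggregates in rich medium at 30 °C, most likely because CHA4 loss impairs handling of this unstable protein. Start with single-copy complementation and the blot. The count alone would not show that serine is responsible, distinguish increased formation from slower clearance, or establish a proteome-wide defect.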